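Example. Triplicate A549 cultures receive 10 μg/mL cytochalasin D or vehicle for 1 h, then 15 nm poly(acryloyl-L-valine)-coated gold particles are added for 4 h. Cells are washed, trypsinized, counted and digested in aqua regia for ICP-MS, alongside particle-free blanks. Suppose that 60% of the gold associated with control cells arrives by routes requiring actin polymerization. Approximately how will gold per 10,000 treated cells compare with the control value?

Cytochalasin D at 10 μg/mL is about 20 μM, enough to suppress actin-dependent uptake almost completely while it remains present. The other 40% of control gold includes both actin-independent uptake and any surface-bound particles that survive washing.

Toxicity could lower uptake further, but halving the remainder would require about half the counted cells to be inactive. Over five hours, A549 cells generally round up while remaining viable. Cells that detach are washed away before both counting and digestion, so their loss removes gold and cell number together and largely cancels.

Cell division does not cancel quite so neatly. Controls keep dividing, whereas cytochalasin blocks cytokinesis, leaving some treated cells binucleate and counted once. With a doubling time of roughly a day, controls gain about 15% in number over five hours. This could raise the treated-to-control ratio from 0.40 to roughly 0.46, a small shift beside the inhibition itself.

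Gold per 10,000 treated cells should therefore be approximately 40% of the control value, perhaps slightly higher, with the drop reflecting the loss of actin-dependent uptake.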